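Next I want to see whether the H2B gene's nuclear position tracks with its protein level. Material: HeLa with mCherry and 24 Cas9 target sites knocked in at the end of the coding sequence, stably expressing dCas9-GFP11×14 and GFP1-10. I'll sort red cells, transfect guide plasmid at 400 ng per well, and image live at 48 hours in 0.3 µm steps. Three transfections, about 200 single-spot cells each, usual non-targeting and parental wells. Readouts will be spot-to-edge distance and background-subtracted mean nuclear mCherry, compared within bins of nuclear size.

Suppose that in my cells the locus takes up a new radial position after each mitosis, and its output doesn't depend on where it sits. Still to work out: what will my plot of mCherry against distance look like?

The obvious expectation is a horizontal cloud. If output is independent of position, cells with a peripheral spot should be as red on average as cells with a central one. H2B is also long-lived, so much of the signal was made before the last mitosis, when the locus sat somewhere else. Reshuffling prevents a bright lineage from staying associated with any particular distance.

Could the label change that? Up to 24 dCas9 complexes, each carrying as many as 14 GFPs, might impede transcription, and guide dose will vary between cells. That could lower mCherry or widen its spread, although existing histone would soften the change at 48 hours. To produce a slope, however, the inhibition would have to vary with radial position. Every scored cell carries the same array, guide uptake has no reason to track where the locus lands, and output is independent of position by assumption. Any obstruction would therefore shift or broaden the cloud without tilting it.

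Nuclear size could link the axes, since larger nuclei allow longer distances and can have different mean intensities, but comparing within size bins already handles that.

Points will be unevenly spread along the distance axis, probably thinning at the largest distances because little nuclear volume lies that far from an edge. Vertical scatter will reflect ordinary differences in expression. With 200 cells, chance correlations should mostly fall within roughly ±0.14 per transfection, or ±0.08 for all 600 after accounting for transfection and size.

The straightforward expectation holds. Within each size bin, I expect a broad, flat scatter, with about the same mean mCherry at every distance and a fitted slope near zero.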